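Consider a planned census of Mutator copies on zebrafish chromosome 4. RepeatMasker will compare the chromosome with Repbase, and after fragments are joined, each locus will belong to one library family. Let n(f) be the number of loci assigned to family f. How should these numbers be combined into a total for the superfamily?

Each locus inherits its family's label, so the obvious total is Σ n(f)L(f), where L is 1 for entries labelled Mutator and 0 otherwise. Nothing in the run tests L, and Repbase's supposedly autonomous zebrafish Mutator entries do not match Mutator transposases. One unsupported label therefore adds all n(f) loci.

Replace L with evidence. Search each translated consensus against independent, trusted transposases from several superfamilies. Set V(f) to 1 if its catalytic domain best matches Mutator or it clearly links to a validated Mutator family, and otherwise to 0. List unresolved loci as unconfirmed, and report Σ n(f)V(f), or "none confirmed" if nothing passes.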